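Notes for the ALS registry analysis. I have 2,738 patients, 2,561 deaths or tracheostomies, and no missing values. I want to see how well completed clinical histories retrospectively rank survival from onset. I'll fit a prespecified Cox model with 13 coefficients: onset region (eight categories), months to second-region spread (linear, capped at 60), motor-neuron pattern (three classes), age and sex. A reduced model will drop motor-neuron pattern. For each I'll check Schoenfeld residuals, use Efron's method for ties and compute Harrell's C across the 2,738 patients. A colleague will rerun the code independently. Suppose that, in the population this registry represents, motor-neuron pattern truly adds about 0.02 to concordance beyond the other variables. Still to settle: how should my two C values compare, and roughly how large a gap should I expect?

Let's start with scoring the patients we fitted, which rewards some noise. That matters when events are scarce relative to coefficients, but we have about 200 events per coefficient. Optimism in each C should be roughly a few thousandths, and most is shared between the models. The two extra pattern coefficients should contribute roughly 0.001 or less, far short of 0.02. Incidentally, the listed terms give 12 coefficients (7 + 1 + 2 + 1 + 1), so we should check the coding.

Next, Cox models and Harrell's C were built for predictors known when the clock starts. Time to spread is learned later and is partly tied to survival, since someone who spreads at month 30 has necessarily lived that long. This would undermine a claim of prediction at onset, but we are explicitly ranking completed histories, and both models contain that variable. Harrell's C also depends on censoring, but only about 6.5% of our patients are censored, leaving little room for distortion.

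We should therefore expect the full model's C to exceed the reduced model's by about 0.02, with sampling variation of very roughly 0.005 to 0.01 either way. Both values describe retrospective ranking, as intended.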